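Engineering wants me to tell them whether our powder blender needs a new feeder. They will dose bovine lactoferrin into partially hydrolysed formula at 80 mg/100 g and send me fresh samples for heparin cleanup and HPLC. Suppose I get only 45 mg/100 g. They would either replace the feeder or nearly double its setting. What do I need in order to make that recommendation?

I need to know how much lactoferrin my preparation loses. A single pH 8 phosphate extraction misses roughly half of what is added to some partially hydrolysed formulas, and external standards won't correct that. A perfectly good feeder could give me 45.

Labs get different results with these formulas, so I'll check ours. I'll run triplicates with and without a hand-weighed spike of 80 mg/100 g, extracting each twice in warm 200 mM phosphate, pH 8. The difference between the means, divided by 80, is my recovery. At 90–110%, that extraction stays.

Under 90%, I'll change to the buffer that largely prevents the loss: 200 mM disodium hydrogen phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, taken to pH 6.0 with phosphoric acid. Each gram gets an hour's shaking in 11.5 mL at 40°C, a spin, and another round in 11 mL.

I'll ask engineering to leave the feeder alone unless the blend still reads low with an extraction that recovers my spike.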